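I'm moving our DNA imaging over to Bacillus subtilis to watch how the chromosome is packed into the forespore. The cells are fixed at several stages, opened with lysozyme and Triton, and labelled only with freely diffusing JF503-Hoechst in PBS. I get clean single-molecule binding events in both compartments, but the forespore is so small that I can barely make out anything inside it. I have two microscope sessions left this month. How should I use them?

The detail that stands out is PBS, which probably costs you photons. Your probe flashes without a switching buffer, yet in fixed E. coli it localises roughly a third more tightly in Tris with cysteamine (MEA), and the thiol leaves event lengths largely alone. That gain is not assured in Bacillus, so spend session one checking. Mix fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, then adjust to pH 8.0. Image identical cells and settings in both buffers, washing three times between. If unmerged localisations are brighter and more precise, with similar event durations, use it for session two.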